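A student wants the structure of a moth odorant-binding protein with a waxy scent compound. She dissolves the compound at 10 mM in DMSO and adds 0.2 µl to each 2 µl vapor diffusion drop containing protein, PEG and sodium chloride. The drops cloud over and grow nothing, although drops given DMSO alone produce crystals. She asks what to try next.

The waxy ligand is nearly millimolar in only 9% DMSO.

**Why does that matter?** Diluted DMSO loses most of its solvent power, so ligand can precipitate and block crystal growth. Cloudy protein-free drops would support this.

**What should she change first?** She should change the solvent, since lowering the dose risks occupancy. She can add the same volume of 10 mM compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0.

**Is success assured?** No, the recipe is little tested. She should run DMSO alongside and confirm binding with an omit map.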